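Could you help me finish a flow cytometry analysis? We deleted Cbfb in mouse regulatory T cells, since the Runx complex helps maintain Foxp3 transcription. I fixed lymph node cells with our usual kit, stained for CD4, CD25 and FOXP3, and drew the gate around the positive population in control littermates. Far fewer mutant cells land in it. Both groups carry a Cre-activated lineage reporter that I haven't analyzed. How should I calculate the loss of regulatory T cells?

Hold off on that calculation. You removed a regulator of the protein you gate on, so surviving cells may contain too little FOXP3 to enter the gate. Littermates prove only that the assay detects normal amounts.

1. Overlay the mutant FOXP3 histogram with that of conventional T cells and a fluorescence-minus-one control. Look for a dim population beneath your gate.
2. Split a mutant sample and compare fixation, permeabilization and antibody concentrations. Optimizing on mutant cells matters most, because controls may look good under every condition.
3. Choose the condition that best separates specific signal from background, and use it for both genotypes.
4. Count reporter-positive CD4 cells in an unfixed aliquot, since processing can damage the reporter. Their fraction of live cells multiplied by the total live cell count gives their number. Labeled cells lacking FOXP3 are still present, although their identity may have changed.
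5. Report numbers and FOXP3 intensity separately, comparing intensity only between identically processed tubes.

For now, say that fewer FOXP3-positive cells were detected under these conditions.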